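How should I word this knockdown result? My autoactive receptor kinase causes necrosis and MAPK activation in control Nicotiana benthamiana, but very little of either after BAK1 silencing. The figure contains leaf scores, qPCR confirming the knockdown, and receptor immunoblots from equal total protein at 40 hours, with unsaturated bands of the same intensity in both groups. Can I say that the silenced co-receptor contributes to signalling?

Yes, report it as evidence that the co-receptor is needed for full signalling. Such results become ambiguous when silencing also lowers the amount of receptor, as happens with SOBIR1, because a shortage could then explain the weak response. That situation calls for dominant-negative variants and phosphorylation measured per unit of receptor. Your blots show equal receptor before tissue collapse, so that explanation does not apply and the ordinary comparison stands. You could write, "Silencing BAK1 homologues reduced necrosis and MAPK activation without reducing receptor accumulation."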